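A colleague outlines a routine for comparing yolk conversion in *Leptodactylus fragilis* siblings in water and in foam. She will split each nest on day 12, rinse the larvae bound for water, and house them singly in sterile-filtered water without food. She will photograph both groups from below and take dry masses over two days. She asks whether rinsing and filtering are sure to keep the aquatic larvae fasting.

They are the right things to try first, but they are not sure to work, so the photographs must decide which masses you use. In apparently clean water, unfed larvae of this age lose their visible yolk and fill with brown material within two days, while siblings in foam stay packed with yolk. They probably swallow something from the water, but the material could be their own waste, which filtering beforehand would not prevent.

Score yolk and other gut contents separately at the split and at every weighing, including several early ones. Keep some siblings in unfiltered water for comparison. If those fill with brown material and the rinsed, filtered group does not, that points to an outside source. If it persists in both, it could be waste or microbes the larvae carried in.

Go ahead, and calculate conversion only from dry masses taken before anything other than yolk appears in the gut. For later samples with unexplained contents, report size and name both yolk use and incidental feeding as possible contributors.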